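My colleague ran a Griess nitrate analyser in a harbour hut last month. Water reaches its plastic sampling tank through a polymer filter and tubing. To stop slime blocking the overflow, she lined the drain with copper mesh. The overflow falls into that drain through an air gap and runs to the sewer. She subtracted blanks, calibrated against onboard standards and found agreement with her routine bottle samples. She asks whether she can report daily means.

She should report the means as planned. Copper can depress Griess readings when water touches it on the way to the assay, apparently because dissolved Cu(I) breaks down the dye's precursor. That would be a concern with a copper inlet screen or a guard around the filter. Her mesh sits beyond an air gap, and the water that touches it leaves for the sewer, so none reaches the analyser. Her blanks, calibration and bottle checks are appropriate. The mesh can stay, and she needs only to state her usual uncertainty and any gaps in coverage.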